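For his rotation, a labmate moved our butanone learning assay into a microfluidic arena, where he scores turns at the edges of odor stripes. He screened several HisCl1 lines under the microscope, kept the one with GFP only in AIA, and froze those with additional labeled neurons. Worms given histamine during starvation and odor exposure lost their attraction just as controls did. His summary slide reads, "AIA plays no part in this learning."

The slide overreaches, because other neurons may stand in for AIA, or his driver may silence it incompletely. He should thaw a line labeling AIA plus other cells and test it in the arena. If histamine blocks its learning, he should express sense and antisense HisCl1 RNA from the long ins-1 promoter to spare AIA. Learning that reappears on histamine would place AIA in the responsible circuit despite his first result. A parallel GFP knockdown should confirm which cells are spared, though faint ones such as ASI are hard to judge.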